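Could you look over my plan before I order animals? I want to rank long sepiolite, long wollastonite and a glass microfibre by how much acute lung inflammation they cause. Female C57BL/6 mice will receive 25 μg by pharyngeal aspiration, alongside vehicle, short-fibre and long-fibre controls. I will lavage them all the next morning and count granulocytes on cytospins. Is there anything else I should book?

Book additional mice in every group for histology, dosed and killed on the same schedule, and leave their lungs unwashed. Your worst fibre could come last on cytospins, perhaps because cells stay lodged in congested, thickened tissue. How often this happens is unknown, so check directly.

Have all lobes scored blind for infiltrates, early granulomas and interstitial thickening. Accept the order where scores match counts. A fibre with heavy lesions but few granulocytes has probably been underestimated and should be reported as tied or unresolved. Reserve "weakly inflammatory" for fibres low on both.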